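Collagen I containing neurons can be aligned by casting it in a pre-stretched silicone (PDMS) mould and releasing the stretch. It is tempting to let the gel set first. However, when a 50% stretch is held for 30 minutes at room temperature before release, most embryonic hippocampal neurons stain as live at two hours, yet few survive to day 3. This loss is known only qualitatively. Late release also buckles fibrils and wrinkles the surface.

Releasing at about five minutes, while the collagen is partly liquid, keeps neurons alive and aligns both fibrils and neurites. Releasing at three minutes aligns poorly.

**Why timing matters**

Release aligns the gel by reorienting short fibrils that have just formed. Why neurons die after the long hold is unsettled. A set gel may pass damaging stress to them on release, or the extra time on the bench without medium may itself harm them. A short hold limits both.

**A working procedure**

1. Coat a well, 0.35 mm deep in 1 mm PDMS, for two hours with 2 mg/ml dopamine hydrochloride in 10 mM Tris, pH 8.5. Rinse and dry it.
2. Stretch the mould perpendicular to the desired fibril direction. A 40% stretch works, and alignment levels off at about 30%.
3. Load ice-cold, neutralized 2.5 mg/ml collagen containing 2–4 million cells/ml.
4. Release after about five minutes at room temperature.
5. Finish gelation for 30 minutes at 37 °C, then add medium.

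**What to check**

Your collagen may gel at a different speed, and both early and late release align poorly. Image labelled fibrils just before release and again after setting. If none are visible before release, it is too early. Long fibrils that end up buckled mean that it was too late. If the timing needs adjusting, first try the earliest release that aligns well.

A good two-hour stain does not establish survival. Use live/dead staining and a metabolic assay at day 3, against an unstretched gel given only the five-minute hold. A control that shared a long wait could hide the loss. If neurons die after a long hold, first try recasting with a shorter one.

**Limits**

It isn't established whether delayed death also follows holds between five and 30 minutes, late release from smaller stretches (including 40%), or late release with other cell types. Check survival in these cases too.

Release at about five minutes, once short fibrils have formed, and judge survival at day 3.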